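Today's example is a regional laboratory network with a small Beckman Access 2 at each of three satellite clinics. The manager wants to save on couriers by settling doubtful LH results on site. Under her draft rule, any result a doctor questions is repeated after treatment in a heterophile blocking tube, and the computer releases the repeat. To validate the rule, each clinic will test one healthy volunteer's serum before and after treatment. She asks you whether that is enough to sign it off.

You should say no, because all three volunteers could pass while the rule remains unsafe. With Access LH, just as on the larger DxI, these tubes leave most sera nearly alone but drive a fair minority upward, some twofold and some by tens of times. We suspect that the blocker's mouse antibodies engage the anti-mouse antibodies on the particles. Her computer would release those errors as corrections.

So what do you do? Keep the courier, and send doubtful sera to a different platform first. For the validation, gather questioned sera and plenty of clean controls, since the artifact's frequency is poorly known. Measure each, with and without treatment, on Access and on something like Cobas. Agreement among three Access instruments won't help you.

Put the after/before ratios on a log axis, count doublings and halvings, and flag shifts beyond 2.8 times the replicate coefficient of variation. Allow for the platform bias in untreated pairs. If only Access climbs, suspect the tube and withhold that number. If it drops into agreement, suspect real interference. If untreated results disagree, keep investigating either way.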